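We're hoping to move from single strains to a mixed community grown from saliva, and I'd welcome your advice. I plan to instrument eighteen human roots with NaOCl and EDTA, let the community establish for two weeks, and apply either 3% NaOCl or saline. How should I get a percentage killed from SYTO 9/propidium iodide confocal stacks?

Most people would start with red/total fluorescence, but human root dentin exposed to NaOCl and EDTA stains red even without bacteria, inflating that ratio. Instrument with saline instead, then use sonically activated 17% EDTA and an ultrapure water rinse. Since your treatment brings NaOCl back, expect background in that arm. Give uninfected roots each treatment, and stain and image them identically. The first thing to try is excluding the background they reveal before scoring your community. Where it cannot be separated from the cells, confirm killing by culture.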